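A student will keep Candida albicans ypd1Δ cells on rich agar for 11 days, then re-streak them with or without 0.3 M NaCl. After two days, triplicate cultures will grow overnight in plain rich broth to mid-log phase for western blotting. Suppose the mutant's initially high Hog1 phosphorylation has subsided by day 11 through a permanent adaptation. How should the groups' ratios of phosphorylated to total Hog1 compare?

Ypd1 normally passes phosphate to Ssk1, keeping the Hog1 pathway quiet in unstressed cells. Without Ypd1, unphosphorylated Ssk1 drives the kinase cascade, which explains the mutant's initially high Hog1 phosphorylation. If a permanent adaptation has damped that signalling by day 11, the cells will carry it onto both the salt and the salt-free plates, and their descendants will retain it in broth.

Salt itself activates Hog1, so could the cells from the NaCl plate still show an ordinary stress response at harvest? That would require the signal to survive the whole overnight culture. Osmotic activation peaks within minutes and largely subsides within roughly an hour, as glycerol accumulates and phosphatases switch Hog1 off. Transfer to plain broth also removes the stimulus, and the cells then go through several divisions over many hours. Any phosphorylation induced by 0.3 M NaCl will be long gone by the time they are collected.

Both groups are thus sampled in the same adapted state, in the same medium and at the same growth phase, and dividing by total Hog1 accounts for any difference in the amount of protein.

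The ratios of phosphorylated to total Hog1 should be about the same in the two groups, within the scatter of the triplicates, and both should be well below that of the mutant before it adapted.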